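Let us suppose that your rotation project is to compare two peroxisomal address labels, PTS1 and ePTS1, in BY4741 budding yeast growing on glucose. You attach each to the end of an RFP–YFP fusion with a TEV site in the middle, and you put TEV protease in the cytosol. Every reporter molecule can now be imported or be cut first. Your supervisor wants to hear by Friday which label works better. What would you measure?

Most of you would run a western and look for more intact reporter with the better label. You would get a tie, at low protease and at high. Yet look at living cells with plenty of protease, and ePTS1 concentrates RFP in peroxisomes roughly tenfold more than PTS1 does. Why does the gel miss that? Perhaps protease hitches a ride inside and goes on cutting. Perhaps blots are simply too blunt. That question is unsettled.

What you can use is location, because RFP that loses its label in the cytosol stays there. So drive the protease from pTDH3 in both strains, keep controls without it, and take confocal images at 100×. Divide the mean red brightness of peroxisomes by that of the cytosol, and call it B.

Now, peroxisomes fill only about 0.0085 of the cell. Call that v, and your estimate of the imported fraction is Bv/(Bv + 1 − v). Spots five times brighter than their surroundings hold only about 4% of the RFP.

On Friday, name the label with the larger B.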